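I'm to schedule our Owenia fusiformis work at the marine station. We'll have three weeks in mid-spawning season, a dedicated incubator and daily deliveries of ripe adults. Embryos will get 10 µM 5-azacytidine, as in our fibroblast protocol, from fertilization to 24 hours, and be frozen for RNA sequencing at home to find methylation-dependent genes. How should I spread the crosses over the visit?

Running short of gametes would be anyone's first fear, but the deliveries cover that. What bothers me is committing the whole visit to a treatment chosen in a different organism. The gap between a dose that works and a dose that harms can vanish in a new species. In Owenia, this fibroblast recipe kills embryos or prevents gastrulation without detectably lowering methylation, so I'd bring home damaged material and might call its genes methylation-dependent.

Swapping analogs blindly won't do, since decitabine stops the first division and 50 µM zebularine gives only about a 4% loss. Week one therefore goes to a pilot on three crosses, with solvent controls, zebularine at 10, 25, 50 and 100 µM, and 5 µM GSK-3484862, still untested in annelids. Week two goes to shallow enzymatic methyl sequencing, booked ahead. Week three uses the lowest dose that consistently demethylates while sparing gastrulation and patterning, with the number of crosses set by the measured loss and its scatter.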